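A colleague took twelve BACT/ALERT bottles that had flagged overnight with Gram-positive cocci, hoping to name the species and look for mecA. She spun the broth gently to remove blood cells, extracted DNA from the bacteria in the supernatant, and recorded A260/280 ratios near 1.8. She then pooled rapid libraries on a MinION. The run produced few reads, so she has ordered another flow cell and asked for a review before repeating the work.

The repeat should omit the preliminary spin. Only about a third of the DNA in these bottles is human, so eliminating it would improve bacterial output roughly 1.6-fold at best. Host removal can also give extracts that kill pores, probably through carryover, though that cause is unproven. A normal A260/280 does not exclude this. She should put untreated broth through the BiOstic Bacteremia kit, which removes inhibitors, and read A260/230. Anything below 2.2 needs 1.8× AMPure XP cleanup and must pass before pooling. She can then watch pore survival and discard human reads in software.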